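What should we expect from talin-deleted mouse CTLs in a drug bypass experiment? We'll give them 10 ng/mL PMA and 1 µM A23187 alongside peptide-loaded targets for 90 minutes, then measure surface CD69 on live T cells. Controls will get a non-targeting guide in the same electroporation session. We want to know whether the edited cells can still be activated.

Best answer: You might fear that electroporation will skew the comparison, but your controls undergo it too.

The design does resemble a risky one, in which a bypass supplies one requirement while the readout quietly needs another. That hides real activity. With Lamp1 as the readout, these drugs replace TCR signalling but can leave degranulation reliant on integrin contact, so talin loss imitates faulty exocytosis. Labs disagree about that, and anyone measuring secretion should check it in their own cells.

The trap needs a response that depends on gripping the target, though, and you're measuring CD69. The drugs induce it strongly with no target at all, so poor attachment removes nothing that it requires. Expect strong induction in both groups, at similar levels. Run the experiment as described, and read CD69 as the usual marker of activation.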